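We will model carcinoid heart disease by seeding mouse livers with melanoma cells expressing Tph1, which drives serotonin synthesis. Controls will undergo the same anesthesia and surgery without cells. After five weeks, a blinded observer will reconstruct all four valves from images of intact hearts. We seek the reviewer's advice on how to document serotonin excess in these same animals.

Surgical stress is the obvious confounder, and the sham operation deals with it.

My concern is that the exposure must be inferred from outside the affected organ, which invites a downstream marker. Such markers have requirements of their own, and activity sufficient to change a tissue may not meet them. Certain retinal neurons survive a toxin driven by the gene Brn3b although they express that gene, probably because they make too little toxin to die.

The customary marker here, urinary 5-HIAA, requires surplus serotonin to pass through monoamine oxidase. Mice can also glucuronidate it, which may explain why 5-HIAA can sit near sham values despite enlarged right heart valves. The authors could wrongly decide that their lesions arose without serotonin excess.

I recommend urinary serotonin as the primary measure, which also leaves the heart untouched. Collect urine in individual metabolic cages for the last 24 hours and freeze it promptly. Assay unconjugated serotonin by C18 HPLC with electrochemical detection and 50–5,000 nM standards, and compare ln(serotonin/creatinine) between groups. Not every laboratory sees the same pattern, so measure 5-HIAA secondarily and plot both against tricuspid and pulmonary valve volumes.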